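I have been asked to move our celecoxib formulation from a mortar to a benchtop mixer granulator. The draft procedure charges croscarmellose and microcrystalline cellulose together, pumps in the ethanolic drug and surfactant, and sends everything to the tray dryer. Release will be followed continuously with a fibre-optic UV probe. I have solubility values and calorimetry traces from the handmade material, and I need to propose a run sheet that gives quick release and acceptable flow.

Charging both powders saves a step, but it commits me to drying the drug with cellulose. That could either help or hinder release compared with simple dry mixing. Neither good solubility nor a small melting peak rules out a slow product.

My first run will therefore have only croscarmellose in the bowl, about 2.5 parts per part of drug. I will add the drug in minimal ethanol with 0.25–0.75 parts polyoxyl 40 hydrogenated castor oil, dry at 40 °C for a day, and collect the 0.3–0.85 mm granules. The cellulose goes in afterwards, dry, until the powder flows.

This order can be worth about twice the early release, even where more surfactant is useless. However, that expectation rests on ezetimibe, and findings vary between labs, so I need my own check. I will also make the same composition by the draft procedure, sieved identically, and a dry blend. The first ten minutes of the three probe traces, in triplicate, will determine which order goes on the run sheet.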